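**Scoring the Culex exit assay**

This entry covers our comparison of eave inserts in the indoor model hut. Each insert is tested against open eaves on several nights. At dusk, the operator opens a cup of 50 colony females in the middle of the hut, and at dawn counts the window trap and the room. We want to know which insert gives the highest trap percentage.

Compare the percentages directly, as usual.

1. Divide each trap count by 50. Percentages can mislead when inserts may keep wild mosquitoes out and lower the room count, but ours all start inside.
2. Estimate each insert's difference from open eaves with an interval, using releases as replicates because nights vary.
3. Read a clear increase as better capture, since starting numbers are equal.
4. Check absolute trap and room counts if you later move to wild entry, because other laboratories report mixed effects there.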